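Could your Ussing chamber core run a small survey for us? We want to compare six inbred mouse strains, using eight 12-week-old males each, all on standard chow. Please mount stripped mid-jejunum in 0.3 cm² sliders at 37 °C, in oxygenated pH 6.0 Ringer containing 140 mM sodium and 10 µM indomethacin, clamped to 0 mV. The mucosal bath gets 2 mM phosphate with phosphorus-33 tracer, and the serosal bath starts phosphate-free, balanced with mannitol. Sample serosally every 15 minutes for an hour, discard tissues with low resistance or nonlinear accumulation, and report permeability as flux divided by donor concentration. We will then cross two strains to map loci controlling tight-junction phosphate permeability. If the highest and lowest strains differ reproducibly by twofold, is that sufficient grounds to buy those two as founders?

Let's work out what a reproducible twofold difference could mean. Damage could inflate flux, but we discard leaky and unstable tissues. Voltage is clamped, indomethacin limits prostaglandin-driven secretion, and age, sex and diet are matched. With eight mice per strain, we could reasonably believe the strains differ in phosphate flux.

Does that flux go through tight junctions, though? Dividing by donor concentration gives us the units of permeability without identifying the route. With 140 mM sodium and living tissue, sodium-coupled transporters can carry phosphate through cells, and clamping the epithelium to 0 mV does not remove their driving force across the apical membrane. That route would also give linear accumulation in tissue with healthy resistance.

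There is a fair case that the junctions dominate. Mouse NaPi-IIb is usually concentrated in the ileum, is less active at acidic pH, and should be saturated at 2 mM. But saturated transport still contributes flux, and we are deliberately picking the extremes of six strains, which could select one with unusual jejunal transporter activity. We might then map a perfectly real locus for the wrong process.

We can separate the routes cheaply by using direction. At 0 mV, passive junctional permeability should be the same both ways, whereas sodium-coupled absorption favors mucosal to serosal movement. Resistance alone would not do this job, because it mostly reflects sodium and chloride movement.

So the survey alone is not sufficient grounds to buy the founders. We should run it, then compare adjacent segments from the two extreme strains, one as planned and one with the phosphate and tracer gradient reversed. If the two directions agree and the twofold gap persists, we buy them. If the gap appears only in the absorptive direction, we do not. A transporter explanation is only a risk, but I am confident it warrants this small experiment before a whole cross.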